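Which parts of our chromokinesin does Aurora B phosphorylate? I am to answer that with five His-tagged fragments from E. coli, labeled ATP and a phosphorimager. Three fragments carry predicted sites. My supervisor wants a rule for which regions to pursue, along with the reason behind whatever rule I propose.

Each band will record phosphate transferred to one artificial construct. A construct can stay blank while a shorter piece labels efficiently. Nobody knows why: misfolding might conceal real sites, or trimming might uncover normally unreachable ones. The evidence is just one kinesin fragment pair, so I'll test ours.

However bright the other lanes, I'll rerun each blank fragment with predicted sites beside a shorter piece retaining them, with INCENP, equal loading, a known substrate, and kinase-dead, tag-only and no-substrate controls. If either piece labels specifically, I'll pursue the region as a candidate and seek confirmation in native protein.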